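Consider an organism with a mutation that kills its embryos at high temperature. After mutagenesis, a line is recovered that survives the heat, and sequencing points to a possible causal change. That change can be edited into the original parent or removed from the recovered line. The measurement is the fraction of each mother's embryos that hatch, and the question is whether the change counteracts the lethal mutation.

In a simplified model, embryos hatch when some function exceeds a level L. Let the parent supply F(T), which falls as temperature T rises. The candidate adds c, and background variants add b.

Recovery at screening temperature S establishes only that F(S) + c + b > L. The recreated strain has F(S) + c, which may remain below L. It can therefore look as dead as the parent even when c is positive.

To expose c, we need F(T) < L < F(T) + c. For small c, this holds only close to where the parent starts surviving.

The procedure follows. Step the parent down from S by 0.5°C until some embryos hatch. Fix that range, then assay parent, isolate, recreated and reverted lines together at every step, comparing hatched fractions within temperatures. The model predicts neither the offset nor how often helpers occur, so measure the threshold yourself.

Rescue only below S indicates partial suppression. Better survival in the isolate suggests that b is positive. Reversion removes c, so lost rescue shows necessity. Rejection requires both an ineffective reversion and failed recreation near the threshold.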